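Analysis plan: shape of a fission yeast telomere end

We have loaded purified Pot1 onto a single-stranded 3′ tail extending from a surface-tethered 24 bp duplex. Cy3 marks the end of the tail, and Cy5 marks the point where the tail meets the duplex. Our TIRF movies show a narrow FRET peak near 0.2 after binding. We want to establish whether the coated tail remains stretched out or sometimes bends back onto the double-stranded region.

The existing peak cannot decide this, because the tip could visit a part of the duplex far from Cy5. A shift of four or five base pairs carries a dye about 1.5 nm along the helix and almost to its opposite face, which can turn a faint excursion into a large one.

1. We will leave Cy3 at the tip and compare Cy5 at the junction, about 4 bp inside and about 8 bp inside, under identical conditions.
2. Each construct will have its own bare and bound baselines.
3. We will inspect hundreds of traces per construct at 100 ms per frame or faster, since histograms bury brief spikes.
4. We will report dynamic fractions and compare distributions from dynamic traces. The highest FRET will roughly locate the closest approach, and the widest reproducible range will serve for kinetics.
5. Excursions will count as motion of the complex if they survive washout and ignore protein concentration, and if binding resists competitor DNA.

Until then, we will claim only that no close tip-to-junction approach was detected at our time resolution.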